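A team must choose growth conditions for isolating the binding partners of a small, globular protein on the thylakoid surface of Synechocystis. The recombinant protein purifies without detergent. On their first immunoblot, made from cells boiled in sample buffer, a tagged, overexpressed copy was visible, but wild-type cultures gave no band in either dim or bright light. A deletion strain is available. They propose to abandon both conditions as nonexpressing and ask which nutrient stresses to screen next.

**1. Is a new screen justified yet?**

No. It rests on blank lanes that the sample preparation may have produced. Heating in SDS can eliminate a weak signal from a membrane-associated protein, however small and soluble it is. Few cases are documented, but one gel could save the team from discarding usable conditions.

**2. What should settle the decision?**

They should compare each culture with and without heating. They sonicate wild-type and deletion cells from both light levels on ice with protease inhibitors, add reducing Laemmli buffer, and split the mixtures. After either 10–15 minutes at room temperature or 5 minutes at 95 °C, they immediately run equal loads beside similarly treated purified protein. A wild-type-specific band under either treatment makes that growth condition a candidate for isolating partners. If none appears, they should examine unboiled membranes and establish a detection limit with spiked, unboiled extract before screening further.

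**3. Doesn't the tagged band prove that the protocol works?**

It does not. An abundant protein can lose much of its signal and remain visible, while the same loss hides the native band entirely.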